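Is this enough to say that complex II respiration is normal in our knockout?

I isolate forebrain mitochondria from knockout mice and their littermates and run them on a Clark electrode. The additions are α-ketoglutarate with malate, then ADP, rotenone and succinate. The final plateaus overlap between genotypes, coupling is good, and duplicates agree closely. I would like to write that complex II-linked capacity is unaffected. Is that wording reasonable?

That wording could present shared inhibition as equal capacity. Substrates added before rotenone still affect the succinate rate. In brain mitochondria, α-ketoglutarate can cost roughly two fifths of that rate or more, and hide a modest genotype difference even with good coupling and close duplicates.

The probable culprit is oxaloacetate, which inhibits complex II. Rotenone limits its production from malate, but aspartate aminotransferase keeps working. Through that enzyme, α-ketoglutarate favours oxaloacetate formation, whereas glutamate removes it.

Repeat both genotypes with glutamate in place of α-ketoglutarate:

1. Begin with 10 mM glutamate and 2 mM malate, then add 2 mM ADP and 10 mM pyruvate.
2. Add about 1.5 µM rotenone followed by 10 mM succinate, checking both doses by titration.
3. Compare the absolute plateaus, and confirm in glutamate runs with succinate added before rotenone.

The evidence is limited and the mechanism inferred, so test both backgrounds on each preparation. The genotypes may still match. Until then, report "succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone" and say that inhibition may have masked a difference.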